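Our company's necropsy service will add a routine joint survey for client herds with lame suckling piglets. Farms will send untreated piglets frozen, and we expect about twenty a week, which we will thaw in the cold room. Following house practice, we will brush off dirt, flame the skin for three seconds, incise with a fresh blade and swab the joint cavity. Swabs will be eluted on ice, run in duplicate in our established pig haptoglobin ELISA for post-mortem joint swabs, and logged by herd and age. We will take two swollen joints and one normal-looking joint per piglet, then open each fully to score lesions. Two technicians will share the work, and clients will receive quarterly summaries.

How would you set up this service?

Twenty piglets a week means sixty swabs and 120 sample wells, or two plates with standards. That is comfortable for two technicians, and even a doubling during an outbreak should be manageable because frozen carcasses can wait. Thawing may take a couple of days, but the cold room keeps decomposition slow, and a week's intake needs little space.

Heat damage from flaming seems unlikely. A prolonged burn could denature protein in so small a joint, but three seconds should affect little beyond the skin. The amount of fluid is a more plausible source of bias, since a swollen joint will load a swab better than a nearly dry one. That could exaggerate the difference between them, but it is inherent in the sample type for which the ELISA is established, and the survey does not need true synovial concentrations. Very rich exudates may exceed the standard curve, which ordinary repeat dilution handles.

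Freezing will lyse red cells, and the released haemoglobin binds haptoglobin. This would worry me more with a haemoglobin-binding assay or a kit borrowed from serum work. An immunoassay already used on post-mortem swabs has very probably been coping with haemolysed material all along. Haptoglobin also varies with age and enters joints from the blood, so a sick piglet could read high everywhere. However, age is logged, the normal-looking joint gives a comparison within each animal, and opening all three will show whether that joint was quietly diseased. Swabbing first keeps blood from the dissection out of the sample.

I would set the service up as described. None of these risks looks large enough to justify extra steps, and the paired swabs and lesion scores should give clients a sound quarterly picture of joint inflammation in the piglets they submit.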